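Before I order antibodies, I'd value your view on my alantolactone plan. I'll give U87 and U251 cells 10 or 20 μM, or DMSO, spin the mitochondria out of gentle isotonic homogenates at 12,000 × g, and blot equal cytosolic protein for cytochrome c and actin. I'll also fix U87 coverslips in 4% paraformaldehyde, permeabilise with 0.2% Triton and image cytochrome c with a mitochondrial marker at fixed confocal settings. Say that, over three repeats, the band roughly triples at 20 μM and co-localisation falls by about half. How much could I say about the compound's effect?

If I imagine this conclusion proving wrong despite even actin bands, I look first at homogenisation. Treated mitochondria might be more fragile and spill cytochrome c in the tube, which actin wouldn't reveal. But the coverslips are fixed before any disruption, so breakage couldn't also halve co-localisation. With gentle isotonic handling, I think it an unlikely explanation.

Could treated cells simply contain different amounts of mitochondria? The 12,000 × g spin removes nearly all of them, so I would need roughly three times the carry-over to explain the band. More mitochondria wouldn't move cytochrome c away from the marker, and fewer wouldn't raise the cytosolic signal. I'd dismiss that, although a COX IV blot is an easy confirmation.

The imaging has its own blind spot if the marker depends on membrane potential, since depolarised mitochondria could dim and reduce overlap without releasing anything. That wouldn't triple the cytosolic band, so I would need two separate artefacts agreeing across three repeats. As the antibodies aren't ordered yet, I'd choose TOM20 and remove the possibility.

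I would conclude that 20 μM alantolactone causes cytochrome c to move from mitochondria into the cytosol, consistent with engagement of the intrinsic apoptotic pathway. Two methods support that in U87, while U251 rests on the blot, assuming its band rises too. I'd report roughly threefold more cytosolic cytochrome c and halved co-localisation, without converting either into a percentage released. They wouldn't establish that mitochondria are the direct target or that death depends on this release.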